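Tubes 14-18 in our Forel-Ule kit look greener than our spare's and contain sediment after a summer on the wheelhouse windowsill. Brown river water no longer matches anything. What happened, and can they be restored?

Sunlight and heat have almost certainly degraded the solutions, and those tubes need refilling or replacing. Traditional standards mix blue copper, yellow chromate and brown cobalt solutions made with ammonia. The high numbers depend most on the cobalt component, so when it breaks down or precipitates, the remaining liquid looks greener. Leaking seals can contribute by letting ammonia escape, so look for low levels or crusted caps. Shaking, filtering or topping up won't recover the calibrated colour.

Use the spare for now, provided it is clear and was stored in the dark. Compare all 21 pairs against white paper in shaded daylight, particularly 12-13 and 19-21, which may also have shifted. If the others match, ask the supplier for replacement tubes. Otherwise, replace the set. A laboratory can also remake them from the recipe in Novoa, Wernand and van der Woerd's 2013 paper, "The Forel-Ule scale revisited spectrally". Chromate and cobalt salts are carcinogenic, so keep the old tubes sealed and dispose of them as hazardous waste.

Before they go, photograph both kits together for your records. Flag this summer's readings in the affected range as suspect, including any "no match" entries, rather than applying a fixed correction, because the drift was probably gradual.

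Keep the working kit in a closed box in a cool locker, and check it monthly against a reference kept ashore.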